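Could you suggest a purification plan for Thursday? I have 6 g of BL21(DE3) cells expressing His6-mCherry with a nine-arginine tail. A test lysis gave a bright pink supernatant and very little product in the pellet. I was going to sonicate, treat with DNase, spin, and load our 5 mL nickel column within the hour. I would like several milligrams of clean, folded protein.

Allow an extra night. Arginine-rich fusions can bind nickel poorly despite being soluble, possibly through tag masking, and DNase and speed may not help. Before spinning, add one volume of 2% sarkosyl (N-lauroylsarcosine) to nine volumes of lysate. Mix gently for 15–18 hours at room temperature, then clarify and load. Include 0.2% sarkosyl in the imidazole elution buffer, and dialyze it out afterward. This can markedly improve capture and purity while preserving folding. Evidence is limited to a few scaffolds, so blot treated and untreated flow-throughs, and check for clipping and lost fluorescence.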